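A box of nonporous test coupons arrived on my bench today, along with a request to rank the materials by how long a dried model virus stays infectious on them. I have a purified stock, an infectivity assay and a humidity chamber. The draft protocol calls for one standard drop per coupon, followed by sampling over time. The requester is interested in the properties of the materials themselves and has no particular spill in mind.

A rushed ranking could credit water-repellent materials with preserving virus when they only concentrate it. Beaded drops leave more infectious units per square millimeter, and a tenfold density difference can shift survival severalfold. For natural splashes I would keep that effect, but here I need it controlled.

I'll measure footprints from scaled photographs and work out concentration × volume / wetted area, ignoring coupon size. Then I'll pick one density well above detection and apply the same dose and volume to equal marked patches, watching for retraction or overflow. If that fails, each concentration becomes target density × footprint / drop volume, and I'll report the differing doses and drying times. Every material also gets a tenth of that density.

With the chamber held steady, I'll follow titers to a shared detection limit, estimating crossing times and confidence intervals from curved log-log fits without time zero. Plotting log survival against log density should show whether the materials still differ.

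Beyond glass and coated glass this is extrapolation, so I'll verify that two dose and area pairings of equal density behave alike.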